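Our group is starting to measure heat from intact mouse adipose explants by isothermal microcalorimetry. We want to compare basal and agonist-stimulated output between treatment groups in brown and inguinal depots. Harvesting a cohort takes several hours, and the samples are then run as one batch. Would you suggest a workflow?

The hours between your first dissection and loading are what need the most care. Most people would bridge them with ice, but chilling lowers basal heat, by around half for brown fat in BIOPS, and brief rewarming cannot be trusted to reverse it. Stimulated brown fat still reaches its usual output, making the response look deceptively good.

Have high-glucose DMEM containing HEPES, stabilized glutamine and 1% bovine serum albumin ready at 37 °C. Transfer tissue into it upon excision and maintain that temperature until loading. Both depots should stay near their fresh baseline for six hours, so split any cohort that takes longer. Room temperature is an untested alternative.

Interleave the treatment groups and always sample the same inguinal region. Load weighed pieces at equal total volume, adding agonist just before sealing. After roughly 45 minutes, analyze a common interval before any cumulative plateau, subtracting blanks and dividing by mass.

The evidence is too thin to exclude modest rundown. In your first session, include matched, last-minute explants and estimate held divided by fresh basal output for each depot, with confidence limits.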